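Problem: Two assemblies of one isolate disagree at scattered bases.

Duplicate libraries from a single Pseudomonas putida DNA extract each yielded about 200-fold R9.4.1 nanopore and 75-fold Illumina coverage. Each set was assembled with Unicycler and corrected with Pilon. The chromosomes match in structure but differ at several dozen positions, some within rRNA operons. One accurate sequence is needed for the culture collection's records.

The likely cause is residual Unicycler error at sites that short reads cannot resolve. Correcting these calls for the nanopore reads, even though they are noisier than the assembly itself.

1. Take each original Unicycler assembly through medaka once, with the model matched to the basecaller.
2. Accept that errors may now number in the thousands. They are largely homopolymer indels, which are easy to reverse. Do not stop here or follow with Racon.
3. Replace Pilon with NextPolish and run up to four rounds with the Illumina reads. This usually leaves a handful of errors, whereas short reads alone leave dozens. Four POLCA rounds are a reasonable substitute. Pilon and ntEdit can leave enough of medaka's damage to make the result worse than before.
4. Align the old and new final assemblies with MUMmer, and inspect the differences using both read sets. This check matters because the supporting evidence covers a narrow range of bacteria.

If new indels persist, examine local Illumina depth. Shallow or patchy coverage lets medaka's errors survive and can cancel the benefit.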